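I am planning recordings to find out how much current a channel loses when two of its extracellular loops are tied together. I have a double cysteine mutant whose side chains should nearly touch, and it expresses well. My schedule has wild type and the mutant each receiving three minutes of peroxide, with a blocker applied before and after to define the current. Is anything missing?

Add both single mutants and a copper treatment. Peroxide can suppress current substantially through a lone cysteine, and comparison with wild type would count that as crosslinking. A short copper pulse may join the pair without this damage.

Put all four constructs through these steps.

1. Look for existing bonds with 10 mM DTT for two to five minutes. If only the double mutant responds, reduce and wash before oxidizing.
2. Give fresh cells 1 µM copper sulfate for about 40 seconds, starting with wild type. Wash, then apply 10 mM DTT for one minute. A link's effect should outlast washing and reverse in DTT.
3. Give other cells 0.045% peroxide for three minutes, wash for one, and apply DTT for two. Extra, irreversible loss in a single mutant signals a side reaction.

Use whichever reagent disturbs the controls least. With R as blocker-sensitive current after treatment over that before, whole-cell inhibition is approximately 1 − R_double × R_wildtype / (R_single1 × R_single2). The copper dose comes from only one pair, so let your controls confirm it.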